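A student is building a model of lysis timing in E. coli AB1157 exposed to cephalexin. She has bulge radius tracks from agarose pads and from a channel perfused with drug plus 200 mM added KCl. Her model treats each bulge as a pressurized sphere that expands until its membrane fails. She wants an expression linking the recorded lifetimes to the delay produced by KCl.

Subtracting the pad lifetime from the channel lifetime would assign to KCl any delay caused by perfusion itself.

To see why, write membrane tension as pR/2, with turgor p and radius R. In a simple model with failure tension S, rupture occurs at R = 2S/p. A bulge starting at radius r and expanding at speed v thus lasts (2S/p − r)/v. If gentle flow detaches it first, v falls to about zero, and it lingers below the bursting radius.

With a detached fraction f, the mean lifetime becomes (1 − f)A + fD, where A and D are the means for attached and detached bulges. This can rise without any osmotic protection.

She should therefore compare KCl with a control sharing the channel, flow rate, drug and medium switch. In both, she should identify detachment by gaps or independent motion, report f, and show pooled and attached-only lifetimes. Detachment must remain a competing outcome, because A underrepresents long survivors.

The size of detachment's contribution is not established. Radius tracks that flatten after separation would implicate it in her channel.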